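An implant designer would naturally assume that if a water-loving polymer coat prevents scarring, a thicker coat will do it better. In fact, a layer a few nanometres deep can protect a hydrogel, while a micrometre layer scars more than none, probably because it is rough. The thick layer nevertheless wets perfectly.

A biochemist might similarly give a strand-nicking Cas9 several adjacent targets, to have more DNA breaks to study in frog egg extract. Breakage rises, but repair synthesis can fail to finish, probably because bound enzyme blocks it.

In each case, an intermediate sign looks excellent at the extreme setting while the final outcome worsens.

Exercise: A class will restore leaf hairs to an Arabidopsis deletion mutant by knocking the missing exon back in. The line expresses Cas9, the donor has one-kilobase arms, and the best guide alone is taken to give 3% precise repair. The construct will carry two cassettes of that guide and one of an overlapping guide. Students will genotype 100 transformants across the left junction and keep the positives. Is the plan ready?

Solution: The construct multiplies an ingredient that is already sufficient. Cassette number matches coat thickness or target number, the junction band matches wetting or breakage, and the outcome that counts is an intact gene. We should suspect that the class will collect many positives and few restored alleles. The analogies cannot tell us how few, or why.

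For Arabidopsis knock-ins, adding identical or different cassettes to an efficient guide can lower precise events severalfold, without extra cutting or a fall in junction positives. At 0.5%, the class would need 600 plants for the 95% chance of success that 100 give at 3%. Change the plan to one cassette of the best guide, and keep only plants yielding the correct full-length allele with primers outside both arms. The effect is not found in every laboratory, so have one group run the original construct too and compare precise counts.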